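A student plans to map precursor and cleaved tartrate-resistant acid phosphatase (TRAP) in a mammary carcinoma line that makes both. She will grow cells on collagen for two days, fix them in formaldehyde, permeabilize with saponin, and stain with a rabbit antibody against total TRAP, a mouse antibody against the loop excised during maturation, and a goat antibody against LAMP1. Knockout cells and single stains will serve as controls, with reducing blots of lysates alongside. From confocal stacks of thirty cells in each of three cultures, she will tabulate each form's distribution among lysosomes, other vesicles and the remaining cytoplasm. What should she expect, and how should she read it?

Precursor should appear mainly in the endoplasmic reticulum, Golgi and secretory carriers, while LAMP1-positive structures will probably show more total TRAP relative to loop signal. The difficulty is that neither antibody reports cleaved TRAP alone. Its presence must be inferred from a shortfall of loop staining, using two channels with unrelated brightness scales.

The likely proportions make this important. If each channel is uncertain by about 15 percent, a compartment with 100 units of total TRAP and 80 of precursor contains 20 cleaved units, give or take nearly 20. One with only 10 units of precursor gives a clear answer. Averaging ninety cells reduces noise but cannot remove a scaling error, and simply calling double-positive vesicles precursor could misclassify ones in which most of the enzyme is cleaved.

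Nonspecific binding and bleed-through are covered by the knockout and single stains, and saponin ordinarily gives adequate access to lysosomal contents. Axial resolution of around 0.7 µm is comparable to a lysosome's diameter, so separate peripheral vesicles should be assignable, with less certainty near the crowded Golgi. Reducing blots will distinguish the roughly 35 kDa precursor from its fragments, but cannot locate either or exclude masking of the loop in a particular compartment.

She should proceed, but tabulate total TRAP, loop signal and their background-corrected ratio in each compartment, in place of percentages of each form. The ratio then needs a reference that could expose masking where it matters. Would uncleaved TRAP bind the loop antibody as well inside a vesicle as it does elsewhere? She cannot assume so, because acidity, conformation and binding partners can all change along the route. Normalizing to another compartment would correct channel brightness while leaving that possibility untouched, and the resulting error would inflate the cleaved form in all three cultures.

The useful comparison is therefore with vesicles in a related line that contains precursor but no cleaved TRAP detectable on a reducing blot. She should process those cells alongside hers with identical settings, and compare ratios compartment by compartment. A vesicular shortfall of loop signal found only in the cleaving line would support enrichment of cleaved enzyme there, although it would not give a percentage. If the shortfall persists without detectable cleavage, or she can find no such line, she should map total TRAP and accessible loop and leave the form in those vesicles unassigned.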